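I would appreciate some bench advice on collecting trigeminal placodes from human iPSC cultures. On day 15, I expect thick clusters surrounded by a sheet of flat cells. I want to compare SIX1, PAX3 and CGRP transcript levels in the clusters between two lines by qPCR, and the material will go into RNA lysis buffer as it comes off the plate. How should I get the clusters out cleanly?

Pick them by hand. Picking causes trouble when placodes are cultured onward without the flat cells, because the resulting neurons largely lose CGRP. Yours go directly into lysis buffer, so you will capture their day 15 expression, and carrying the flat cells along would only dilute the RNA you care about.

1. Label RNase-free tubes and fill them with lysis buffer before taking out a plate.
2. Under a dissecting microscope, score around each cluster with a fine needle or pulled glass pipette.
3. Nudge the cluster loose, leaving the surrounding sheet attached, and draw it up in as little medium as possible.
4. Expel it into the buffer and mix until it dissolves. Pool a similar amount of material for each sample.
5. Extract the RNA or freeze the lysate at −80 °C.

Handle one plate at a time, apply the same selection criteria to both lines, and use independent differentiations as replicates. Go ahead with picking, and report the results as expression in day 15 progenitors.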